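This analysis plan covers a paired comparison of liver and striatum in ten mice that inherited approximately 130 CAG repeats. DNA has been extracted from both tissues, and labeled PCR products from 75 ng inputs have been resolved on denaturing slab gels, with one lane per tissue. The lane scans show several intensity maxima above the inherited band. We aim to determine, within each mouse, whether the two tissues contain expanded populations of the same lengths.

Local maxima among long expanded repeats can change position and height between PCRs, possibly because few input templates amplify. Two lanes can therefore differ even when the tissues do not. Evidence is limited, so we will measure this variation, starting with three to five independent PCRs per tissue from every mouse. Reloaded products will not count. After normalizing scans by area and matching peaks, we will report mean positions and heights, standard deviations and detection counts. Only reproducible peaks will be compared. If few remain, we will compare averaged distributions and expanded fractions.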